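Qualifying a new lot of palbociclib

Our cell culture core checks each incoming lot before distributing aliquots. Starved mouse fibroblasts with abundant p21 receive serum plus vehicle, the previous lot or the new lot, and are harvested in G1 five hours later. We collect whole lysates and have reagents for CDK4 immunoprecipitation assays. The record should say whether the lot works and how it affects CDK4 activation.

1. Accept or reject the lot on phospho-pRb divided by total pRb, compared with the previous lot. This reflects inhibition inside the cells.

2. Never reject it because cyclin D1 precipitates stay active and T172-phosphorylated. Effective palbociclib can leave both unchanged, and bead washing should remove the inhibitor.

3. Precipitate p21, cyclin D1 and cyclin D3 separately from each lysate. Look for the decrease in the p21 sample. The drug apparently leaves active complexes p21-free, so these samples are not interchangeable, however much they overlap in vehicle controls.

4. Record activity per CDK4 and the phosphorylated share of CDK4, using the most acidic form on two-dimensional gels. Also record recovered CDK4, cyclin and p21, since normalizing hides movement between pools.

5. Include roscovitine for the whole stimulation. It tests whether a loss of cyclin-bound phosphorylation is detectable.

6. Verify the pattern once with a trusted lot, including a cyclin D1 precipitation after p21 depletion, where activity should remain. The evidence is qualitative and from one human carcinoma line, so mouse fibroblasts may differ.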